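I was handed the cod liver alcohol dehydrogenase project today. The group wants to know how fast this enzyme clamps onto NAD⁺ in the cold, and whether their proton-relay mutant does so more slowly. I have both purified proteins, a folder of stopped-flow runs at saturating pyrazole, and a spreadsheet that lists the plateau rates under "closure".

I can't trust that heading yet. Pyrazole still has to shed a proton once bound, and saturation won't speed that up. In this mutant, it could be the bottleneck.

I'll watch tryptophan quenching with trifluoroethanol, caprate and pyrazole, taking NAD⁺ and each trap toward saturation for both proteins. If closure comes first, its constants must hold across all three. Slowness with only one would implicate that trap, while agreement would support the spreadsheet. I'll globally fit the fastest trap's curves, remembering that even those may partly reflect trapping.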